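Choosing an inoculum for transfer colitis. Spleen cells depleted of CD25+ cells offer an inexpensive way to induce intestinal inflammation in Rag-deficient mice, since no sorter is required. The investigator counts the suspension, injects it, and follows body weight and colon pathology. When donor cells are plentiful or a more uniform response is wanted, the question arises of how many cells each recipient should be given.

Set the dose by absolute number: total viable cells = 3 million ÷ the CD4+CD25− fraction, usually about 20 million splenocytes. Doubling this for good measure can abolish disease. Although composition is unchanged, about 6 million conventional CD4 cells can regenerate a protective regulatory population when B cells and residual CD25−Foxp3+ cells accompany them. Larger T cell doses therefore call for B cell depletion or CD4 purification. These figures rest on limited evidence, so compare any new dose with the established one by histology around day 28.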